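A virologist who sees faint antibody staining of HIV-1 capsids in the nucleus naturally assumes that capsid protein has been shed. Yet a host protein coats the capsids and keeps antibodies off. In T cells, revealing them takes a drug that displaces the coat and, for unknown reasons, methanol too. Weak staining can reflect a molecule's condition as much as its quantity.

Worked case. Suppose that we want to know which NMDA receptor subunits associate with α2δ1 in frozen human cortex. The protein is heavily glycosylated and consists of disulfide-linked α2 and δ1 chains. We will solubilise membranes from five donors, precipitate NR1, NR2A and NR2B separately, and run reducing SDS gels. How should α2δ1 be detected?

Like capsids in different compartments, molecules in different precipitates need not be equally visible to an antibody, and the least visible will seem scarcest. A real partner could thus be rejected. There is no coat to displace here, however, because SDS already separates the proteins.

Even after denaturation, an internal α2δ1 antibody can read the input and NR2A pool from mouse periaqueductal gray while missing the NR1 and NR2B pools, perhaps owing to their sugars. Human cortex may behave similarly, so score every precipitate at separate epitopes. Divide each eluate between blots for the α2 N terminus and δ1, each with input and IgG lanes, using 0.2 µm PVDF. Call an association when both reproducibly exceed IgG, and report none detectable only when all probes are negative despite good bait capture.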